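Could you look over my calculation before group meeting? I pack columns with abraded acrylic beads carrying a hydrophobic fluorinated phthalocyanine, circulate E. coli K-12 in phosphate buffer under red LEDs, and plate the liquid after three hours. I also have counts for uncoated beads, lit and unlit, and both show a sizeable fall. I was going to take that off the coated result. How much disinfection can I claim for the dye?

Hold that subtraction until you have run coated beads unlit. Your coating may nearly eliminate sticking to abraded acrylic, despite being hydrophobic, so deducting the uncoated loss could shortchange the dye. Evidence for this is narrow, which is why you should measure it.

Using matched triplicates, calculate log10(initial/final) for all four conditions. Take lit minus unlit for coated beads, then subtract lit minus unlit for uncoated beads. If the unlit coated column holds steady and the uncoated columns agree, claim essentially the full reduction. Report the uncoated loss separately.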